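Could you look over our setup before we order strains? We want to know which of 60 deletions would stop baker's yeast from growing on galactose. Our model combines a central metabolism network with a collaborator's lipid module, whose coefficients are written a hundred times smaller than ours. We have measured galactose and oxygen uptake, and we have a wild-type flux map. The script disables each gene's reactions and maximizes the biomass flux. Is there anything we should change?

You can run it as it stands. The small lipid coefficients would worry me if your objective added up many fluxes, as minimization of metabolic adjustment (MOMA) does when it seeks the mutant closest to the wild type. Dividing a reaction's coefficients by 100 multiplies its flux by 100, so changes there look expensive, and even lethality calls can flip. The remedy in that case is to measure distance in metabolite turnover.

Your script, however, maximizes one flux. That is ordinary flux balance analysis, and the attainable growth is the same however the lipid reactions are scaled, provided their bounds are in matching units.

1. Set the uptake limits from your measurements.
2. Maximize wild-type biomass flux under steady state, Sv = 0, and the flux bounds.
3. For each deletion, fix the disabled reactions at zero and solve again.
4. Call a gene essential if growth falls below a cutoff chosen beforehand, such as 1% of wild type.

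These are best-case growth rates, so confirm the predicted survivors on galactose plates.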